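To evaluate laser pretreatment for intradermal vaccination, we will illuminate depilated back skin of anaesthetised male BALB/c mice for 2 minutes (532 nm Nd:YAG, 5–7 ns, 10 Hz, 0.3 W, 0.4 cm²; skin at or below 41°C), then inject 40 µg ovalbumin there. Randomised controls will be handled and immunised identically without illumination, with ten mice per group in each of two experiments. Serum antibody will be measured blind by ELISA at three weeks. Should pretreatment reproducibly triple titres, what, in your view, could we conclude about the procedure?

Let's put the two groups side by side. Both get depilation, anaesthesia, handling and the same injection, so any irritation or stress from those steps is shared. The difference is illumination and whatever follows from it.

Could warming be responsible? We deliver 0.75 W/cm², or 90 J/cm², so the skin will warm, and nanosecond pulses can briefly heat absorbers such as blood vessels above the measured surface temperature. For bulk warming to explain everything, two minutes at no more than 41°C would have to triple antibody levels three weeks later. That seems a lot for so mild an exposure, though it could contribute. More importantly, warming is one of the things the laser does. Even if it explained the whole effect, the pretreatment would still work. We would need a temperature-matched group only to claim that light does something ordinary heating cannot.

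So we can conclude that this laser pretreatment enhances the antibody response to intradermal ovalbumin about threefold at three weeks in male BALB/c mice, acting as a physical adjuvant under these conditions. Mechanism, durability, protection and performance with other antigens or pigmented skin remain separate questions.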